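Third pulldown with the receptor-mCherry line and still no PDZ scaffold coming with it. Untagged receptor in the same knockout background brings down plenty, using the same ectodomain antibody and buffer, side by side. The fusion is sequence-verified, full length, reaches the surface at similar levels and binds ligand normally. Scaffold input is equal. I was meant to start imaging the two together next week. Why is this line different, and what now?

Assuming the mCherry is on the C terminus, it is almost certainly masking the PDZ-binding motif. Most PDZ domains need the last few residues and a free terminal carboxylate, so a longer linker won't help.

I'll move mCherry to just after the signal peptide, or into the tail well upstream of the motif if that disturbs ligand binding. Before making another line, I'll transiently transfect the knockout cells and recheck surface expression, ligand binding and pulldown. Untagged receptor lacking its last three residues will test whether the motif is responsible.

For next week, I can label the untagged receptor with the ectodomain antibody, either costaining the scaffold in fixed cells or using a fluorescent Fab with tagged scaffold live, to avoid crosslinking. The current line becomes a useful negative control.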